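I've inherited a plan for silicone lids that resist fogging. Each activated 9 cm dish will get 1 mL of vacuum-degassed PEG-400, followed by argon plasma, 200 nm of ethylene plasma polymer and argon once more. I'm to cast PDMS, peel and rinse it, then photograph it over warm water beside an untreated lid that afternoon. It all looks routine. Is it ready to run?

Bubbles bursting through the skin during pump-down would be anyone's first worry, but the PEG is already degassed. I'm less comfortable with using a film on a puddle as the bottom of a mould. A film that thin has little strength of its own. It probably holds only where its buckles sit on the container, and founders when there is too much liquid for them to get there.

A millilitre sounds small, but over 58 cm² it makes about 170 μm, and the buckles extend at most about 50 μm down. My lids would come away hydrophobic and fog like the control. I'd reject the coating without ever having tested it.

The plan needs about a sixth as much PEG, for a depth of 20–30 μm. I'll replace the pipetting step as follows. After activation, I'll record the empty weight and flood the floor with about 6 g. The dish will then drain under vacuum, opening down at about 35°, for an initial 60 minutes. I want 0.13–0.20 g remaining, and I'll tune the time by weight until I get it. Only then will I run the plasma, checking for a continuous matte skin before I pour any silicone.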